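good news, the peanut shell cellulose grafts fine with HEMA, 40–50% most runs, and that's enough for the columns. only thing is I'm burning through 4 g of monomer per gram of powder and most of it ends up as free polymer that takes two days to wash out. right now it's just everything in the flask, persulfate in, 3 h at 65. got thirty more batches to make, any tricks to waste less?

Try halving the HEMA to 2 g per gram and feeding it in slowly. Purge the slurry with nitrogen, give the powder 10 to 15 minutes with the persulfate at 65 °C, then drip the monomer in over an hour, keeping 3 h overall. Use as little water as stirs well, so more reaction happens at the fibre.

If that falls short of 40%, try ceric ammonium nitrate (about 2 to 5 mM in dilute nitric acid, 30 to 40 °C). It makes radicals on the cellulose itself, usually giving less free polymer, but needs an acid rinse to remove cerium.

Wash with warm 70% ethanol, since polyHEMA mostly just swells in water. Check one small batch on a column before committing all thirty.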